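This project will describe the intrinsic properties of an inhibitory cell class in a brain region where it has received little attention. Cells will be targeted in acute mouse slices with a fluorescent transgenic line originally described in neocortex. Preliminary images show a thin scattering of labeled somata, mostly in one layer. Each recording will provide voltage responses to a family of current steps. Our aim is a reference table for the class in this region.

Before compiling the table, we will test whether the labeled cells belong to the intended class. Sparse labeling can reflect a change in which cells express the transgene. G42 illustrates the risk: its neocortical cells are fast-spiking, whereas its piriform cells adapt, have about seven times the resistance and fire a third as fast. Simply broadening neocortical ranges would miss such a change.

1. We will compare density and laminar position with a broad Cre reporter.
2. We will calculate current increments as target voltage change divided by measured resistance.
3. We will record labeled neocortical cells in the same slices as technical controls, and local Cre-labeled cells as the class benchmark.
4. We will apply Ward's clustering to z-scores of resistance, time constant, rheobase, spike width, maximum rate, sag, last/first interspike interval ratio and interval variability.
5. We will immunostain for the class marker.

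If reporter cells cluster apart, the table will use the Cre-labeled cells. If they intermingle and carry the marker, we will retain them, since scarcity alone does not prove a different identity.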